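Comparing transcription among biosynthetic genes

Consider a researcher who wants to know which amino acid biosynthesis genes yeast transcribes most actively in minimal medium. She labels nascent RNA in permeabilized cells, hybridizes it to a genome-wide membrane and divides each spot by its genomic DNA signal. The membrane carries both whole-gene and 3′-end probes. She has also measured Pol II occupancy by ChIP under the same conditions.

Longer ORFs give weaker normalized run-on signals, yet their Pol II occupancy is only slightly lower. The extra decline is treated as an artifact, and it survives any simple alignment of probe classes.

To remove it, standardize each assay's log2 values across shared genes. For each probe class, smooth both against length with lowess. Subtract the difference between the curves, run-on minus ChIP, from every run-on z-score, then restore the original log2 scale. Gene-specific differences remain. Because the evidence comes from one platform, first check that your own curves actually diverge.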